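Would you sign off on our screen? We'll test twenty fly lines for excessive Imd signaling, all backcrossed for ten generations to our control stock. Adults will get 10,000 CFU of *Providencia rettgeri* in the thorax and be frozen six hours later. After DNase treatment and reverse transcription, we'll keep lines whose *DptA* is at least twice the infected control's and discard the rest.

Comparing so many stocks raises the question of genetic background, but your backcrossing is adequate for a first pass.

I'd hold off because your pass mark lies above an already enormous response. A threshold selects nothing if the measured quantity can't reach it, and such a failure looks just like a collection with no hits. Your infected controls probably make nearly as much *DptA* as a fly can, though that remains a hypothesis. You could throw away exactly the lines you want.

Six hours after this inoculum, flies lacking a known Imd inhibitor can have ordinary Diptericin levels and yet raised *Attacin D*. Score the screen on *AttD* relative to infected controls, include unchallenged flies of each line, and let *DptA* merely confirm induction.

Don't require *Defensin* to second a hit. Its inputs depend on the stimulus, and with this bacterium they include Toll, which can disguise the loss of a regulator acting only on Relish-driven transcription. A rise in both transcripts would fit general pathway restraint, and a rise in *AttD* alone would hint at that selective kind.

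This behaviour hasn't held in every lab, so put a *pirk* mutant through the whole procedure first. Start discarding lines only once it clears your *AttD* threshold. If it doesn't, revisit the cutoff, the dose or the transcript.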